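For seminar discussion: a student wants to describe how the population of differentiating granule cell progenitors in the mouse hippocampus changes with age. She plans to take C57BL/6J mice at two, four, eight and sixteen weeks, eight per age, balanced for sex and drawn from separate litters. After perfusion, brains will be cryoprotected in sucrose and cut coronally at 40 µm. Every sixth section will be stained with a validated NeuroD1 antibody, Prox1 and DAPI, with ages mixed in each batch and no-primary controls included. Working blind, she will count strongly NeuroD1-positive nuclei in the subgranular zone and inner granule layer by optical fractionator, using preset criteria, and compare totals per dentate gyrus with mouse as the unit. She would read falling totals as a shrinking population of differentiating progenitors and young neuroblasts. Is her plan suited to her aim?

NeuroD1 is most familiar as a stage marker in the adult dentate gyrus, so the first question is whether it means the same thing in juveniles. It rises as progenitors commit to neuronal differentiation, remains high in young neuroblasts and declines with maturation. That sequence also operates during postnatal development. Weaker expression can persist in older granule cells, but she counts only strongly labelled nuclei using preset criteria, with ages mixed across staining batches. Prox1 supports granule lineage identity, and her interpretation includes neuroblasts rather than claiming that every counted cell divides.

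The anatomical boundary deserves similar scrutiny. In the first postnatal week, many progenitors occupy the hilus, and an adult-style subgranular count would miss them. By two weeks, however, neurogenesis has largely settled along the inner edge of the granule layer, which she includes. Any remaining hilar cells would make the youngest total slightly low, tending to understate a decline rather than create one.

Growth of the hippocampus could dilute cell density, and young tissue may shrink differently during processing. The optical fractionator estimates total number from known sampling fractions, so neither effect should distort the comparison when section thickness is measured as the method requires. Crowded nuclei at two weeks will make counting slower, but focusing through optical disectors should separate them. Every sixth section should provide roughly ten sections through the structure, which is adequate for the large changes expected.

Finally, fewer positive cells could reflect reduced production, poorer survival or quicker passage through this stage. Those alternatives would matter for a claim about mechanism or neurogenesis rate, but each is compatible with a smaller population at the time of sampling, which is all she proposes to infer.

None of these risks is likely to undermine her aim, and she should go ahead as planned. Falling totals can be read, with fairly high confidence, as a shrinking population of differentiating progenitors and young neuroblasts.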